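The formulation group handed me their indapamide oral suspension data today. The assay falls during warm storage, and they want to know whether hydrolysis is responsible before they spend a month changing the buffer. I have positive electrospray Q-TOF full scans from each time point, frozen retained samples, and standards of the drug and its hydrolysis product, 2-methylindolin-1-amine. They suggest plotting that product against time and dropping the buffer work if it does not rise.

Their decision depends on what a flat plot would mean, and I can see two ways to get one despite real hydrolysis. This easily oxidised amine may be detected mainly at a lower mass than its [M+H]⁺, and it may also be consumed in the bottle.

First, I need the right trace. Taking 2.01565 off the protonated mass gives [M+H−2H]⁺ at 147.0917. I will lead with that and use 149.1073 only as corroboration, pulling each out separately at ±0.003 Da, or whatever the mass errors justify.

That ranking is not well established across instruments. I will therefore run a newly prepared standard in full scan at low collision energy, spike the suspension vehicle, and keep the ion with consistently better signal-to-noise. Faint early peaks will not need both ions to count.

Second, I must integrate the right peak. The oxidation product 2-methylindol-1-amine protonates to the very same formula as my 147 ion, so only retention time will tell them apart. I will try to buy it. Matching 147 and 149 profiles at my standard's retention time would suggest conversion downstream of the column. A 147 peak elsewhere gets its own entry as a probable separate product.

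Third, variable oxidation could create a false trend. I will test response and ion ratio at several concentrations, in solvent and vehicle, and in repeat injections through the run.

Fourth, I need evidence that survives loss of the amine. I will search for [M+H−4H]⁺ at 145.0760, which could include 3-methylcinnoline, although mass alone would not identify it. I will also thaw the retained samples and measure the partner fragment, 4-chloro-3-sulfamoylbenzoic acid, at 233.9633. That needs negative mode and another standard.

My recommendation will rest on comparing moles of products with moles of drug lost. If the acid accounts for much of the loss, the buffer work is justified even with no detectable amine.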